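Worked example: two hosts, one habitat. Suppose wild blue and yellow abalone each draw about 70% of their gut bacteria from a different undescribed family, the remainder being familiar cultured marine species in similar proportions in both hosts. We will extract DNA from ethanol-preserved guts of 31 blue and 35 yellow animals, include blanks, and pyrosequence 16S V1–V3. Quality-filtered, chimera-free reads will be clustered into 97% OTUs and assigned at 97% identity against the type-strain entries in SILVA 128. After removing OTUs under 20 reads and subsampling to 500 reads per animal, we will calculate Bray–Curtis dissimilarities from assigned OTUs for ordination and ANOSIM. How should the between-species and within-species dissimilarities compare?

If each host gets 70% of its bacteria from a different family, I would expect a true between-species Bray–Curtis dissimilarity of about 0.7 or more. But I need to check which reads reach the calculation. The reference contains only type strains, which are described organisms, whereas these guts are dominated by undescribed families. Their 16S sequences would typically be only about 90% identical, or less, to any type strain, far short of 97%. They will form OTUs, go unassigned and be dropped.

Does that loss cancel because both hosts suffer it equally? It cannot, since the discarded portions contain the whole difference between them. I am left with the shared cultured species in similar proportions. If subsampling precedes the exclusion, I also have only about 150 reads per animal, which adds similar noise to both kinds of comparison.

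So I expect between-species dissimilarities to be about the same as within-species ones, with overlapping ordination clouds and ANOSIM R near zero, despite very different communities. The warning would be roughly 70% unassigned reads. To recover the strong separation, I would calculate Bray–Curtis from all the quality-controlled OTUs, whether or not they can be named.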